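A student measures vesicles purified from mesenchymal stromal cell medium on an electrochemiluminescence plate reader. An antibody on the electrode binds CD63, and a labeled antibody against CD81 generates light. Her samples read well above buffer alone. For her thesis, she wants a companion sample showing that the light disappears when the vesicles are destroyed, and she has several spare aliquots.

**Would adding 15% Tween-20 provide that sample?**

She cannot rely on it. Signal may double or nearly triple, probably because each vesicle yields several fragments displaying both proteins.

**What should she do instead?**

She should sonicate an aliquot for about 20 minutes, cold and without detergent, so that few pieces retain both markers.

**How will she know it worked?**

With matched inputs, (treated − blank)/(untreated − blank) should approach zero. The evidence is sparse and comes from another platform, so she should try several durations and adopt the shortest that plateaus near background.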